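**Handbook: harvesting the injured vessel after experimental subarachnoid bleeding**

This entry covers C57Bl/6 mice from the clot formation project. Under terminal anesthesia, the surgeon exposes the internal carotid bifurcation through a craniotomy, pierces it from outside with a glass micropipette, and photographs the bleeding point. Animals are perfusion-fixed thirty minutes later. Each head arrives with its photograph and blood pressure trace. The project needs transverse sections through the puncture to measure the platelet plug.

A hasty assumption that these mice tear near the carotid canal would waste sections on uninjured artery. That concern arises when a filament travels inside the vessel and probably pierces the sharp bend just within the skull. Here the pipette entered from outside at a visible point, so sample as usual.

1. Match the bifurcation to the photograph, since it records the actual injury.
2. Excise that junction with short margins, keeping the plug undisturbed.
3. Section serially through it, confirming a breach with intact wall on both sides to show that the whole lesion is present.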